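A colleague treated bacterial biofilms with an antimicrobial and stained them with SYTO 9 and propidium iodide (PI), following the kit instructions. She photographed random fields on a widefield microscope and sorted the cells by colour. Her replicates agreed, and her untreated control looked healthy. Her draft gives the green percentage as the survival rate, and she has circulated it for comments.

The images can reveal substantial antimicrobial activity, but the draft claims too much from the green cells. SYTO 9 labels something around the cell boundary, and PI fails to replace it there. A damaged cell with apparently no nucleic acids left therefore takes up no red and keeps a green outline, which widefield optics smear into an ordinary dot. Consistent replicates can repeat that mistake, and a healthy control may contain few such cells.

She should first look for red shells around green interiors, which suggest extracellular PI staining. If these are uncommon, she can say that survival among imaged cells is no higher than the green percentage and damage no lower than the red.

Not every lab finds green outlines, so she should look for them in her own treated, untreated and killed samples, preferably by structured illumination. Viewing each channel separately, she should score both red interiors and hollow outlines as damaged, then divide the filled green, PI-negative cells by the total. Any statement about viability also needs colony counts.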